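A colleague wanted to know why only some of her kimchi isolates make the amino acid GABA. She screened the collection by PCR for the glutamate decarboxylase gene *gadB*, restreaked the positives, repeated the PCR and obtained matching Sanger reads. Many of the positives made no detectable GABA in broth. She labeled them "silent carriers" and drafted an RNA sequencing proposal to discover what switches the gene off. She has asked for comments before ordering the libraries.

The proposal assumes that the nonproducers have *gadB*, which has not been shown. Isolates from a mixed ferment can bring along template a thousand to millions of times below carrier level. It may still amplify after five single-colony passages, and its sequence will match. If that happened here, she would be studying the regulation of an absent gene.

Before ordering libraries, she should establish whether each isolate has roughly one or more copies per genome.

First, she should prepare DNA from early purified cultures of all the positives. Second, she should run replicate qPCRs for *gadB* and a single-copy chromosomal gene such as *tuf*, loading equal DNA and including a verified carrier, a noncarrier and an extraction blank. Third, she should review the melting curves and derive each assay's E = 10^(−1/slope) from a plot of Cq against log10 template.

Fourth, she should subtract each isolate's Cq from the carrier's to obtain ΔCq for both genes, and calculate R = E_gadB^ΔCq_gadB / E_tuf^ΔCq_tuf.

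The fifth step decides the matter. On a plot of log R, carriers should cluster around R = 1, although plasmid copy number can move them. Isolates at about 0.001 or less have trace signals and should lose the label "silent carrier." Those in between need several colonies tested for mixture or gene loss.

Sixth, she should follow R over about five passages, expecting stable carriers to stay level and traces to waver far below or vanish. Seventh, since these boundaries have little evidence behind them, she should sequence representative and ambiguous genomes. The gene should have recognizable flanks and about chromosomal depth or more. Raw reads need searching too, in case the assembly dropped a plasmid.

A low R will not reveal whether free DNA, rare carrier cells or laboratory contamination caused the band. Only confirmed carriers that still make no GABA belong in her silent group.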